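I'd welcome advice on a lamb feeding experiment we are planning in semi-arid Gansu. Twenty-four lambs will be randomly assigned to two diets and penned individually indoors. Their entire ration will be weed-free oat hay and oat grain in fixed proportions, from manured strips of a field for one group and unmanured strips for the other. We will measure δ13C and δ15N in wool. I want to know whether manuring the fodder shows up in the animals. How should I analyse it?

Compare mean wool δ15N directly between the two groups, counting each lamb once. That difference answers your question.

An adjustment is called for when one group gets more of its nitrogen from C4 plants. Wild annual C4 herbs in semi-arid northern China average about 2‰ above biennial and perennial C3 herbs in leaf δ15N and can mimic manured feed, although labs differ and the offset needs checking locally in such cases. Your lambs will eat only oats, a C3 crop. Both C4 shares are zero, so there is nothing to subtract, whatever the offset.

Let the lambs adjust to their rations for a few months, then clip a patch and collect the regrowth from all animals over the same period. Clean the wool identically and run it in mixed order with standards and samples of both feeds.

Calculate manured minus unmanured δ15N with a two-sample 95% confidence interval. If it lies above zero, conclude that the manured fodder raised wool δ15N by that amount. If it includes zero, report no detectable increase.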